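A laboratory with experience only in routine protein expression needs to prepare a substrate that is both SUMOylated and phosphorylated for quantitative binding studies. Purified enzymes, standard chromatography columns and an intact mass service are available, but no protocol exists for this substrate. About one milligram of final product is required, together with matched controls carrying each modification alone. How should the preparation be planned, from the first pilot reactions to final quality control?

I would SUMOylate first, purify the conjugate, and then phosphorylate half of it. SUMOylation is often incomplete, and mixed phosphorylation states could blur an ion exchange separation of the conjugate, though they matter little for purification by tag or size. Splitting unmodified substrate the same way gives you all four matched species. Reverse the order if SUMOylation depends on phosphorylation or SUMO blocks the kinase.

Start with 20 to 50 µL pilots containing 20 µM substrate, 0.1 µM E1, 2 µM Ubc9 and 60 µM mature SUMO in 50 mM HEPES pH 7.5, 100 mM NaCl, 10 mM MgCl2, 5 mM ATP and 0.5 mM DTT. Incubate at 30°C and run gels at 0, 1, 4 and 16 hours. If conversion is poor, raise Ubc9 or add a suitable E3. SUMO1 forms fewer chains than SUMO2/3, if the biology allows it. Pilot the kinase in the same buffer at 1:100 and 1:20 enzyme to substrate, on both free and conjugated protein, following it by intact mass or Phos-tag gel.

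Budget about 10 mg of substrate from one batch, assuming 20 to 30% overall recovery. Rehearse the whole process with 0.5 mg, then scale up by volume, keeping concentrations constant. With His-tagged SUMO and untagged substrate, nickel resin removes unreacted substrate, and ion exchange or size exclusion removes free SUMO and enzymes. Remove any SUMO protease used earlier, since traces will undo the conjugation.

For phosphorylation, incubate the controls identically without kinase. Remove the kinase through its tag, and use a shallow anion exchange gradient if phosphorylation states need separating. Finish all four samples by size exclusion into the same binding buffer, then flash freeze small aliquots.

Aim for a single symmetrical peak and at least 90% of the intended species by gel and intact mass. Mass counts modifications without locating them, so confirm sites by outsourced peptide mapping or site mutants. Include SUMO in the extinction coefficient, check a thawed aliquot, and run free SUMO as a binding control.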